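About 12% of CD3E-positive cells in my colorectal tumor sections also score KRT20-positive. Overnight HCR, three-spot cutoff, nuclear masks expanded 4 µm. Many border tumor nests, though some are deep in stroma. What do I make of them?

Most are probably ordinary T cells that have been assigned a neighbor's KRT20. A lymphocyte has only a thin rim of cytoplasm, so a 4 µm expansion readily reaches into adjacent tumor. The ones deep in stroma need another explanation, most likely background dots from overnight amplification clearing your three-spot cutoff.

Start with the images you have. Rerun with 0, 1 and 2 µm expansions and plot the double-positive fraction against distance from the nearest nest. Spillover should fall with smaller masks and greater distance, leaving a floor that reflects background. Then apply the same scoring to a no-probe section and to fibroblasts far from tumor. If similarly sized masks pass as often as your stromal T cells, the cutoff is too low.

I'd settle on 1 to 2 µm for lymphocytes and set each channel's threshold above the 99th percentile of negative cells. Check CD3E too, since stray dots can make an isolated tumor cell look double-positive. If the no-probe section is dotty, excess hairpin may be the cause. For paraffin sections, try 6 nM of each instead of 60 nM next time, still overnight, and check on an adjacent section that you aren't losing T cells. Two to four hours of amplification is the fallback, though it also dims real spots.

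Finally, inspect about 30 remaining cases through z. Spots visible in every channel suggest autofluorescence, while dense KRT20 beside a T cell suggests a tumor bud or overlapping cell. Pan-cytokeratin and CD3 immunostaining can resolve those. Label any leftovers ambiguous and report results with and without them, since discarding them would undercount infiltrating T cells.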